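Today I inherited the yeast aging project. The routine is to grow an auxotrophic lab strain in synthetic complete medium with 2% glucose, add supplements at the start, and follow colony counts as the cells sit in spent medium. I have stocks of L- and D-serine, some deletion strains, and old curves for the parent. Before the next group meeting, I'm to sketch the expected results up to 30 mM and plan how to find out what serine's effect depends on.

My first impulse is to draw every D-serine curve over the untreated one, since D-serine can't replace the nutrient. That would only be right at the bottom of the range. For 5 mM I should draw L above the other two, with those overlapping. For 10, 20 and 30 mM I should draw L longest, D intermediate and untreated shortest. I expect the D benefit to level off from about 10 mM while the L benefit keeps rising. I'll leave days off the axis, because the evidence covers a single strain and medium and only supports an ordering.

To check it here, I'll run both isomers at all four doses in triplicate, with fresh untreated flasks. Those flasks are the part I can't drop. I'll also match osmolarity in a separate control, as the reason for D's effect is unknown.

Next I'll work out mean lifespans and confidence intervals. At each dose, L minus untreated gives me the full gain, D minus untreated tells me whether D does anything, and L minus D gives the advantage specific to L. Quoting only the last would undersell serine wherever D helps.

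Then I'll try rescuing a serine biosynthesis mutant with D-serine in dropout medium, and assay pH and acetic acid separately in the aging flasks. I expect no rescue, and no pH shift from 10 mM D-serine. Neither would let me call it inactive, since it can prolong survival regardless.

The deletions come last, starting at a dose where only L works, probably 5 mM. Losing SHM1, SHM2, MTD1 or FSF1 should block the benefit there. I'll then move up through the doses, because the need for FSF1 fades as serine rises, and testing only 30 mM would lead me to dismiss it. Some mutants live longer anyway, so each gets its own untreated baseline, plus a glucose-restricted culture to show that it can still gain lifespan.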